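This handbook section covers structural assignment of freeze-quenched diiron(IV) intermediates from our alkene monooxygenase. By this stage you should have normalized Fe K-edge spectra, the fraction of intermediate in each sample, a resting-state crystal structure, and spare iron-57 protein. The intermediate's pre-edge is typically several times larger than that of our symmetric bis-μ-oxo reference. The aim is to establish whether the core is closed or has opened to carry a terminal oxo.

1. Record from the area only that at least one iron is far from centrosymmetric. Short, covalent, uneven Fe–O bonds promote 3d–4p mixing whether bridging or terminal. Distorting a closed core can raise its calculated area about fourfold, so exceeding the reference does not favor opening.

2. Build symmetric closed, distorted closed, and open models inside the protein using QM/MM. Vary terminal protonation and hydrogen bonding, because both affect intensity.

3. Compare each model's Fe–Fe distance with EXAFS. Expect roughly 2.8–3.0 Å for closed cores and 3.2 Å or more for open ones. Give this step and the next the most effort, since they separate models whose areas overlap.

4. Test whether the irons are equivalent by Mössbauer spectroscopy. The distortion that brightens a closed core can separate its isomer shifts by well over half a millimeter per second, against a few tenths at most for open cores. Simulate every model with both calculated shifts, which are good to about 0.1 mm/s. Use the experimental quadrupole splitting, because calculated splittings are less reliable. A single narrow doublet argues against the distorted closed model. Two doublets do not prove it, as open cores can also have unlike irons.

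5. Calculate pre-edges by TD-DFT. Compare shape, intensity-weighted energy Σ(fE)/Σf, and area kΣf, where f is oscillator strength and E is transition energy. Fit k and the energy shift to known complexes treated identically, so that theory and experiment share a scale. Allow at least 10% error in area.

6. Assign a structure only when one model fits everything together. An intense pre-edge, similar irons, and a long distance jointly support an open core.

The fourfold figure has a narrow computational basis and says nothing about how common such cores are. Recalculate all these ranges for your ligands and spin state.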